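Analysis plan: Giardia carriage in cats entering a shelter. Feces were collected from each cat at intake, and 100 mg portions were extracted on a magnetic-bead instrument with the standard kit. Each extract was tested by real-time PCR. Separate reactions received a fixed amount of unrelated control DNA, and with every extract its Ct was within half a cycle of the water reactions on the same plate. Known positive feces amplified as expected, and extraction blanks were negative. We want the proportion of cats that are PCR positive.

We will analyze the results as they stand. Directly extracted cat feces often carry PCR inhibitors that hide infections, and washing the feces in 2:1 chloroform:methanol before lysis can reduce the delay by several cycles. That problem shows itself as control DNA amplifying more than one cycle later with extract than with water. Here every extract is within half a cycle, so there is no reason to wash and extract again. We will divide the number of positive cats by the number tested and report a 95% Wilson confidence interval.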